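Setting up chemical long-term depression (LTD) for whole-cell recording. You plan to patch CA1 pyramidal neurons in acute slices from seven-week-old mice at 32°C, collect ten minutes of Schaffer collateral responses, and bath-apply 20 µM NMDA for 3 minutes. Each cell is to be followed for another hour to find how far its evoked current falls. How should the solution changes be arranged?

Most people would simply return to normal artificial cerebrospinal fluid (ACSF) and throw out any recording that goes bad. But bench experience with these slices is that even this mild dose can leave some neurons permanently depolarized. Dropping them can skew your average toward resistant cells.

Arrange the run as follows.

1. Use ACSF with 1.3 mM MgCl₂ and 1 mM sodium ascorbate throughout. In practice, these keep cells healthier.
2. The moment the pulse ends, switch to the NMDA receptor antagonist APV, at 100 µM for 5 minutes, and then return to ACSF.
3. Give time-matched controls APV alone.
4. Record the number of cells lost in every group.

Expect strong depolarization, a few minutes of firing and then repolarization, with currents roughly 30% below baseline an hour later. APV blocks LTD when present throughout induction, but not when it comes afterward.

Nobody has measured this recipe against plain washout for cell loss or LTD size, so watch your tally. If cells keep failing, shorten or weaken the pulse and confirm that LTD remains.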